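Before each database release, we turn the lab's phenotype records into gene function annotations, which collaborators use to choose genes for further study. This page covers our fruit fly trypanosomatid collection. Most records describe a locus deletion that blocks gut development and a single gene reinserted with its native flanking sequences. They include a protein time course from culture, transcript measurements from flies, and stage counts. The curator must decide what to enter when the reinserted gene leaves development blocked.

1. Check where the protein was measured. Normal regulation in culture plus transcript in flies can coexist with undetectable protein in flies. Until gut cells have been stained, enter "construct did not rescue; sufficiency unresolved", so collaborators do not discard a good candidate.
2. Request parallel fly infections with wild type, deletion, single-gene and intact-locus lines. The last supplies a protein level compatible with rescue, ideally at matching copy number.
3. Require immunofluorescence during the normal expression window, including before the lines diverge where possible. Cultured add-back cells, imaged identically, confirm that staining worked, while deletion cells from guts define background.
4. Compare signal strength and the share of positive cells within stages identified by shape, because differing stage mixtures distort overall averages.
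5. Enter "insufficient in this background" only when protein is properly expressed and the intact locus rescues.
6. Keep "unresolved" whenever protein is absent. Flag the construct if matching control stages stain. If the expressing stage is never reached, note that absence may be a cause or an effect of arrest.

This precaution rests on limited imaging in Leishmania, so judge each record by its own staining.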